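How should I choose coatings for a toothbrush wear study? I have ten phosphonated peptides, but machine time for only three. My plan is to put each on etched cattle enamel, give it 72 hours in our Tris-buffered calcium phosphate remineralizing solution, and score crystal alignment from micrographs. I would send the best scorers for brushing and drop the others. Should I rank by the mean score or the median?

**Best answer:** Alignment scores come from mineral shaped by both the coating and its bath. Two related peptides that guide ordered repair on bovine enamel in artificial saliva look as disordered as bare enamel after three days in remineralization buffer, for reasons still unclear. Yours might do likewise, and neither mean nor median would rescue that shortlist. Grow the layers for six days at 37 °C in commercial artificial saliva, renewed daily. Check cross-sectional order and nanoindentation hardness against uncoated and unmodified-peptide controls, then pick your three from those results.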